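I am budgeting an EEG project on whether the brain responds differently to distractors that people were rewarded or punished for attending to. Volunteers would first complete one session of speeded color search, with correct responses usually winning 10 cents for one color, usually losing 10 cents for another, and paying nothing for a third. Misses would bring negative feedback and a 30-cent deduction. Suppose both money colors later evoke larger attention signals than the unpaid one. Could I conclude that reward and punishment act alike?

You could not, because your schedule rewards attending to both. Finding the losing color saves at least 20 cents over missing it, so similar signals could simply reflect two kinds of benefit.

Drop the deduction and keep the feedback. In one-session speeded color search at these stakes, accuracy on a losing color averages around two-thirds with free misses, declining near the end. That color then slows search no more than a trained neutral color, whereas a winning color adds some 15 to 20 ms. Those response times do not tell us what the EEG will show.

Counterbalance the colors and always present the one with the fewest correct responses, breaking ties by chance, so that successful practice is equal. Record during an unrewarded shape search, comparing each money color with the trained unpaid one.

Before booking recordings, pilot the complete training. Inspect accuracy and timeouts by person, color and block, and ask which color cost money and whether anyone let it pass. If people stop responding, try reduced stakes or shorter training first. If nothing shows learning, strengthen training. When they keep responding and either behavior or answers show learning, book the EEG sessions.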